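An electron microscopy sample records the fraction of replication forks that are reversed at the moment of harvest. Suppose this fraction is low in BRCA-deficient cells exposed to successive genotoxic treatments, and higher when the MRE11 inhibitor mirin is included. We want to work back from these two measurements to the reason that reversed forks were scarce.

Measure formation and loss separately. At an approximate steady state, reversed-fork abundance is R = F/(d + s), where F is the formation rate and d and s are rate constants for degradation and restart. Mirin lowers d, but it also suppresses detectable gaps and might, though this is unproven, raise F by diverting repriming forks. Either change increases R.

Therefore, assess d through tract shortening on matched fibers. Assess F by scoring reversal without mirin in BRCA-proficient cells, where d is small. Assuming similar restart, lower R after pretreatment there, with intact tracts and more gaps in deficient cells, supports reduced formation.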